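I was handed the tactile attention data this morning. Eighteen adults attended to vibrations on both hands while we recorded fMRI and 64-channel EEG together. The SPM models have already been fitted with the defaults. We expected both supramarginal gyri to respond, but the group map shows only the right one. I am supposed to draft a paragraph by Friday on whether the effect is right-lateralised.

First I need to know whether the left gyrus was ever tested. EEG hardware, probably the cables, can dim cortex below SPM's masking cutoff, and one affected person removes it for the whole group. No statistical threshold will bring it back.

I'll overlay the group and individual masks on the anatomy, then look for matching dark patches in the mean images. If excluded cortex retains signal, I'll multiply each person's normalised, smoothed volumes by G / M, where M is their smoothed mean and G is everyone's average, avoiding near-zero denominators. Then I'll refit and confirm coverage before comparing sides.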